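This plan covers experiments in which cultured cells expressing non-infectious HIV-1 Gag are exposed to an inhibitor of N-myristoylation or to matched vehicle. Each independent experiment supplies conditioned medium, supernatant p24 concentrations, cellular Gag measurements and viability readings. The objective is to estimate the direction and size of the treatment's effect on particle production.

Supernatant p24 readings arise from two pools, Gag in particles and soluble Gag, and the ELISA adds them together. Inhibiting myristoylation shrinks the first pool but can apparently enlarge the second enough to reverse the result. In macrophage-like cells, the total may roughly triple while particles become undetectable.

The primary outcome will therefore be pelleted Gag. Medium will be cleared at 3,000 g for 10 minutes, sampled for ELISA, and centrifuged through 20% sucrose at approximately 120,000 g for one hour at 4°C. Equal proportions of each pellet will be blotted. Absent bands will be reported as below detection.

We will calculate treated/vehicle ratios for pelleted Gag, total supernatant p24 and cellular Gag, using only doses that reduce clickable myristate incorporation and preserve viability. Lower pelleted Gag with higher total and stable cellular Gag will be interpreted as blocked assembly with soluble release. The ELISA-to-lysate ratio will not be treated as budding efficiency.

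Because the soluble explanation is inferred and the expected magnitude comes from one line, we will also assay the layer above the cushion.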